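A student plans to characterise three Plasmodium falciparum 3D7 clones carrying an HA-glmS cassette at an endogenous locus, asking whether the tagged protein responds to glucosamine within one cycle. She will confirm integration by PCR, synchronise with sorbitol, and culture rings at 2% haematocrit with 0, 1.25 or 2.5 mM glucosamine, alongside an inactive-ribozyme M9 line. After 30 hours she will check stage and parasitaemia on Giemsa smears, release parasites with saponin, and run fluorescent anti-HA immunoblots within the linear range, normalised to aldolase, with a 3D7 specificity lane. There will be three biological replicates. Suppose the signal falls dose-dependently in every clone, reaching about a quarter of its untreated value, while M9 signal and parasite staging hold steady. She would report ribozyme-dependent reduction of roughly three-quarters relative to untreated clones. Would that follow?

The band on this blot represents tagged protein that was made, survived until harvest and stayed in the saponin pellet, so I want to know what else could shrink it. The intended route is that glucosamine becomes glucosamine-6-phosphate, activates the ribozyme and destabilises the message. Protein made before treatment could persist, but that would soften the reduction, and she is reporting the protein remaining anyway.

Saponin deserves a closer look because it opens the red cell and parasitophorous vacuole membranes, releasing soluble proteins from both compartments. An exported protein could therefore be partly discarded. However, nothing here suggests that localisation, and losing a similar fraction from treated and untreated samples would cancel in the ratio. If glucosamine itself redirected the protein or made parasites leaky, I would expect the M9 signal to change too.

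Toxicity or delayed development could also lower a stage-dependent protein without any cleavage. Smears can miss small delays, but steady staging together with steady M9 signal at the same doses makes that a poor explanation for a fourfold fall. Thirty hours from rings should yield mature parasites, generally before substantial egress, and the smears would reveal protein being lost through widespread schizont rupture.

At the blot, parasite aldolase is a reasonable denominator for stage-matched samples. The untagged 3D7 lane establishes band specificity, and fluorescence within the linear range supports a numerical comparison. The cassette might alter baseline expression even without glucosamine, but she compares each clone with its untreated self and makes no claim about wild-type abundance. Agreement across three clones and a graded dose response also argue against a clonal accident.

I think her conclusion follows, and she should report it as planned. I am quite confident that the risk of an artefact is low, and that these results would support a ribozyme-dependent reduction of roughly three-quarters relative to untreated clones within one cycle.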